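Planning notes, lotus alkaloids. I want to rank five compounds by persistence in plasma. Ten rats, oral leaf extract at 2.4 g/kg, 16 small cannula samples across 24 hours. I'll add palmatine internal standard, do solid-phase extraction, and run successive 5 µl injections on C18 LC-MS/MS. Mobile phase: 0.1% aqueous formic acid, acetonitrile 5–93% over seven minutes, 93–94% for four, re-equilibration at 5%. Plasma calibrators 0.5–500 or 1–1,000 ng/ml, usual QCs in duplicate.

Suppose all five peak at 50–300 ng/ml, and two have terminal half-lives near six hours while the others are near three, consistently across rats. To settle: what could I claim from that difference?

I could claim that two of the alkaloids persist longer in rat plasma than the other three, with apparent terminal half-lives about twice as long after this oral dose of extract. That supports two tiers, without an order within either tier.

The difference is large enough to measure comfortably. Assuming an early peak and roughly 21–24 hours of decline, a six-hour compound retains about 6–9% of its peak, or roughly 3–25 ng/ml. A three-hour compound retains about 0.4–0.8%, or roughly 0.2–2 ng/ml. Some final samples for the faster compounds may fall below the quantification limit and be left out of the fit, but 16 time points should still define the slopes.

Could carryover between injections be propping up the two longer tails? It would have to add several ng/ml or more to the late samples, equivalent to roughly 6–8% of the peak concentration. Carryover in a working method is usually a fraction of a percent, and this gradient includes four minutes above 90% acetonitrile to wash the column. Even 0.1% of the highest peak adds only 0.3 ng/ml, and that requires a late sample to follow a peak sample directly. In time order, each late sample follows another low one and picks up far less. Carryover might nudge a point near the quantification limit, but it would not turn three hours into six consistently across ten rats.

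I will fit the log-linear terminal phase for each compound in each rat, compare half-lives within animals, and report means with confidence intervals. These are apparent oral half-lives, reflecting absorption, distribution and elimination together, which suits a ranking of persistence. The claim will read: "After oral lotus leaf extract at 2.4 g/kg, two alkaloids declined with terminal half-lives of about six hours, compared with about three hours for the other three."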